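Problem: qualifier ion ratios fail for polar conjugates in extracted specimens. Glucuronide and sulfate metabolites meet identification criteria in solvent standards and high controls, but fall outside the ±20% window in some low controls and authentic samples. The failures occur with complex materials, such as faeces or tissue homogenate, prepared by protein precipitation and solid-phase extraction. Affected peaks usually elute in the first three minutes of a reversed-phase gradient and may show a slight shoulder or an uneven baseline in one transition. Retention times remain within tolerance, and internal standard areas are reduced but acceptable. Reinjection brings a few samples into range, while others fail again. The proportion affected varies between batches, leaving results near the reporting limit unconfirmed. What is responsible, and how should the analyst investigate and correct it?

The likeliest cause is a co-eluting matrix component contributing to one transition. A small interference distorts a weak peak but barely affects a strong one, and the shoulder points the same way. Poor ion statistics probably contribute, because early-eluting salts suppress the signal until noise and integration move the qualifier in and out of range. That would explain why some reinjections pass.

To distinguish them, the analyst should overlay both transitions in failed samples and examine at least six blank matrix sources, unspiked and spiked near the reporting limit. Five injections of one failing extract are also informative, since a consistent bias indicates interference, while scatter around the expected ratio indicates insufficient signal. A high qualifier-to-quantifier ratio suggests a contaminated qualifier. A low one suggests a contaminated quantifier, so the concentration may also be overestimated. Post-column infusion will locate any suppression.

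The best correction for both is more retention. A water-compatible polar C18 column, held initially at 0 to 2% organic and followed by a shallow gradient, is the first choice, with extracts reconstituted in the starting mobile phase. If that fails, HILIC or a mixed-mode column offers different selectivity. A more specific transition may be a quicker fix, because fragments such as m/z 80 and 97 for sulfates, or 75, 85 and 113 for glucuronides, are shared with many endogenous conjugates.

Where signal is limiting, longer dwell times help, provided 12 to 15 points remain across each peak. Anion-exchange cleanup with an organic wash can reduce the background, with weak exchangers preferable for sulfates. Dilution can relieve suppression but will not change the proportion of an interferent.

The revised method should be validated at the reporting limit in each matrix. Widening the window or reinjecting until a sample passes is not defensible. Remaining failures need a second separation or high-resolution MS, or should be reported as unconfirmed, with the reporting limit raised for that matrix if necessary.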